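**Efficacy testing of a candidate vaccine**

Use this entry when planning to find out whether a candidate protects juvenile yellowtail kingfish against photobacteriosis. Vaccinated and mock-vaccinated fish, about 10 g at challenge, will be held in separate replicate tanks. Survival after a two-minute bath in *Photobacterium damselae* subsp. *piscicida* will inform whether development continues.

Protection can show only if enough controls become diseased. Brief baths leave intact kingfish with relatively high survival and no consistent dose response at 10⁴–10⁷ colony-forming units per mL, whereas tail-cut fish die according to dose. Why the difference? Entry is limiting, because the bacterium crosses skin and mucus poorly. You need no finer explanation to act, since the choice rests on the cut's effect.

1. Secure ethical approval, because the procedure wounds fish. If wounding is ruled out, substitute titrated intraperitoneal injection.
2. Anesthetize, make one 1–2 mm scalpel cut on the tail, and immerse for two minutes. These conditions work at 10 g.
3. Titrate in cut, unvaccinated fish from this cohort, so that the dose suits the animals being tested.
4. Record the route with the result. How well it measures vaccine protection is not established, and it can overlook protection in the skin.
5. Challenge both groups with the same cut and chosen dose, so that the comparison is fair, and assess the candidate on their survival.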